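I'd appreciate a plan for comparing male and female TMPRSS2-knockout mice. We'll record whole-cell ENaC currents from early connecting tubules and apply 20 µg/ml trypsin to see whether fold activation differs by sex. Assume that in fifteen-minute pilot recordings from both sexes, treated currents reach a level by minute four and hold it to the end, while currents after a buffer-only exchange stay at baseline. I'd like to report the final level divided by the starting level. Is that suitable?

Yes, use the plateau-to-baseline ratio.

That ratio causes trouble when a trypsin response peaks and then declines, as clear responses in mouse distal tubules usually do, or when current rises on its own, as it does in the late connecting tubule and initial collecting duct. A late reading then misses activation, or drift gets counted as an enzyme effect. With the pilot you describe, both groups hold their response and both have flat controls. You lose nothing by reading the plateau, and there is no drift to subtract.

1. Keep the segment, trypsin dose and recording conditions the same as in the pilot. Include 2 µg/ml soybean trypsin inhibitor in all trypsin-free bath solutions to guard against contamination.

2. Establish the whole-cell recording, and wash out and reapply 4 µM amiloride throughout. For each cycle, take the difference between the currents with and without the blocker. This is the amiloride-sensitive current, ΔI.

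3. Use the cycle one minute before trypsin as that cell's baseline.

4. Switch to trypsin and continue cycling until ΔI has leveled off. On your time course, a reading at about six minutes would sit comfortably on the plateau, so you needn't hold every seal for fifteen.

5. Calculate fold activation for each cell as ΔI(plateau)/ΔI(baseline). A value of one means no change, and a value of two means that the current doubled.

6. Compare the ratios between males and females, allowing for the fact that cells from the same mouse are not independent. Show the baseline currents too, so that readers can see what each ratio is relative to.

A higher ratio in one sex would suggest that more of its surface ENaC is incompletely cleaved, relative to what is already active. Run the main series as you proposed, with that ratio as the primary outcome.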